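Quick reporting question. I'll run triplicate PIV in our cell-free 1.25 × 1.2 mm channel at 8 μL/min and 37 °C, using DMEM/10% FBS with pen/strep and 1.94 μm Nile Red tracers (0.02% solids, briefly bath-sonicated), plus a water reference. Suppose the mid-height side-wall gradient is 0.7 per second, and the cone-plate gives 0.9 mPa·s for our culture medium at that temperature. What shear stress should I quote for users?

We're multiplying a gradient measured in seeded medium by the viscosity of ordinary medium, so let's ask whether seeding changes the fluid. At 0.02% solids, Einstein's relation gives a viscosity increase of about 0.05%. The beads adsorb a negligible fraction of the serum protein, their dye stays mostly inside them, and any stock surfactant is heavily diluted. Brief bath sonication should denature little protein, and pen/strep adds too little solute to matter. We would need a change of several percent to care. Besides, at a fixed flow rate, the laminar velocity profile is essentially independent of viscosity.

Next we consider the surfaces. Serum coats the walls and beads may stick or settle, but a protein layer is nanometres thick in a millimetre channel. Assuming polystyrene, settling is roughly 0.1 μm/s against a mean flow of 89 μm/s. Rectangular-duct theory predicts about 0.7 per second at the middle of the side wall, matching our gradient.

In the cone-plate, serum can form a film at the air interface and inflate low-shear readings. However, 0.9 mPa·s is reasonable for this medium against water's 0.69 at 37 °C, so nothing suggests a large error.

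We therefore multiply 0.9 mPa·s by 0.7 per second to get 0.63 mPa. We should quote about 0.6 mPa (0.006 dyn/cm²), specified as the mid-height side-wall shear stress in the cell-free channel at 8 μL/min and 37 °C in DMEM/10% FBS. That is near the maximum around the perimeter, with stress falling towards the corners.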